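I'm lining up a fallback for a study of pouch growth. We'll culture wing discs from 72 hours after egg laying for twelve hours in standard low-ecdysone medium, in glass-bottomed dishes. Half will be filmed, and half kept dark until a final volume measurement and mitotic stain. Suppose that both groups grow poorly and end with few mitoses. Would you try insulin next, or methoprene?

Phototoxicity would be the usual suspect, but it couldn't explain a failure in discs kept dark. What both groups share is half a day in a formulation intended chiefly for older organs. Your two options assume that a stimulus is missing, yet isolated tissue can also stall because a brake, ordinarily removed by the animal, stays on.

Here that brake is probably adenosine, an inhibitor of fly cell proliferation that larvae keep down with secreted enzymes. Going straight to hormones could leave it in place and convince you of a requirement that the discs don't have.

I'd try adenosine deaminase first, at about 8.3 ng/ml, and leave out methoprene, which reportedly brings no benefit here. Give siblings enzyme or vehicle from the moment of dissection, then score late growth and mitoses. The evidence is only qualitative, so titrate if necessary. Longer growth would show that the medium was limiting. If the enzyme doesn't help, examine oxygen supply, compression and insulin signalling.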